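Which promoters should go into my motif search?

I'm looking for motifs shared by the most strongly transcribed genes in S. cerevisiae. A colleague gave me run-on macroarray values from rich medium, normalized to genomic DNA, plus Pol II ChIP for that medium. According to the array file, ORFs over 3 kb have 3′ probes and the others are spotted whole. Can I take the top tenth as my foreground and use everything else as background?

**Best answer:** Most people would level the two probe classes and take the top tenth, but that packs the foreground with short genes. Within a class, DNA-normalized run-on still falls off with length faster than ChIP does. Your motifs could end up marking families of short genes.

Rebuild the list first:

1. Log2-transform and z-score both assays over their shared genes. Note the run-on mean and standard deviation (SD).
2. For whole-ORF probes, draw a lowess curve of z against ORF length for each assay (20% span, more if bumpy). Repeat for 3′ probes.
3. At each gene's length, take excess = run-on curve − ChIP curve within its class.
4. Sort on (run-on z − excess) × SD + mean, and then pick your tenth.

Your new scores should show only ChIP's mild length trend, which you are assuming is genuine. Evidence for the fix is limited to one yeast platform, so look at your curves, skip it if they overlap, and see whether agreement with H3K36me3 improves before searching.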